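Dear Imogen,

Watch mice with compressed spinal cords walk, and you might call the short-striding group weaker. Yet that group can swim faster and balance longer. Its animals are more sensitive to pain, and probably shorten their steps to guard against it.

Likewise, counting all the reads from Hi-C, which records contacts between stretches of DNA, can suggest extra copies of the inactive X chromosome. Its folding possibly changes how many contacts are recovered. Both measurements respond to something besides their target.

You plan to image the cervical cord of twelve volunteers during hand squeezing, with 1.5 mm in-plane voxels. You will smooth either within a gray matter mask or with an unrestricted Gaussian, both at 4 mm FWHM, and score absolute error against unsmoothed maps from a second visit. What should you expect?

I suspect the mask will win, with light averaging contributing to its score as pain and folding seem to in those cases. The gray horns are only a voxel or two across, so at equal FWHM the masked kernel pools far fewer voxels. Staying near an unsmoothed reference could then be mistaken for anatomical accuracy.

To find out, score the unsmoothed data too. Then smooth many unit-variance white noise images on each person's grid, and take 1/output variance as the effective voxel count. Narrow the Gaussian until its median count in gray matter equals the mask's, checking real residual variance as well. Credit the mask only if its lead survives that match.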